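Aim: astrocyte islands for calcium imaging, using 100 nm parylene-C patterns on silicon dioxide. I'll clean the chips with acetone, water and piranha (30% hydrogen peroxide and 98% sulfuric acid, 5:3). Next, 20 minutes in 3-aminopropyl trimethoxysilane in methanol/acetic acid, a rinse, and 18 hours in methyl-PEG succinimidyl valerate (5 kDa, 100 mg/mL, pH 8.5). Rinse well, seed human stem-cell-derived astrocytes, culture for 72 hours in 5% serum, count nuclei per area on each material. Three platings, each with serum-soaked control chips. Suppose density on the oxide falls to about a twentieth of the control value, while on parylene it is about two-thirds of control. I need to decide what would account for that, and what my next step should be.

Let's follow each surface through the chemistry. Piranha leaves the oxide rich in silanols, the silane adds amines, and the succinimidyl ester couples PEG to them. That layer resists serum protein adsorption, leaving astrocytes little to grip. Parylene has no silanols, so it should remain largely uncoated and collect adhesive proteins from the medium.

Could we have put PEG on the parylene too? Piranha can oxidise it slightly, allowing some silane to attach. To spoil the pattern, though, that coating would have to repel cells nearly as well as the one on the oxide. We keep two-thirds of the cells on parylene and a twentieth on oxide, so any such effect is modest.

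We should also remember that the controls were soaked in serum, whereas the treated chips get their protein from 5% serum during culture. That alone could explain the lower parylene count, and these counts cannot separate it from slight PEG attachment. It is a poor explanation for a twentyfold loss on oxide, especially as failed PEG coupling would leave an amine surface that cells generally like.

So the likeliest account is preferential PEGylation of the oxide, as intended. Dividing two-thirds by one-twentieth gives about a thirteenfold improvement in parylene-to-oxide contrast. We can keep the treatment and move on to the intended island sizes, load a calcium indicator, and check responses to a stimulus such as ATP alongside the serum-soaked controls. If the islands are too sparse, we can seed a little more densely.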